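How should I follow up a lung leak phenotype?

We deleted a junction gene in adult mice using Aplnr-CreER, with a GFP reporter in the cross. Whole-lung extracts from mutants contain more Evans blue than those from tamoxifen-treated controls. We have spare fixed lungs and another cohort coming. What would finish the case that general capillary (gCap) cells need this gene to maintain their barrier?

Best answer: Locate the damage before assigning it to capillaries. Section your spare lungs and score GFP and junction defects separately in capillaries, arterioles, venules and larger vessels. In the next cohort, use a fixable tracer to see where leakage begins.

A whole-lung extract pools all vessels, and your driver reaches beyond gCap cells. Something like 4% of the cells it marks are in veins and arteries, including big ones, and histology may miss the narrowest. Such a minority can dominate a phenotype, which is why Lats1/2 loss with this driver can present mainly in veins. Classify vessels by anatomy and several markers, as labeled venules share Gpihbp1 with capillaries.

The same caution applies if you sort cells to pursue the mechanism. CD31⁺ GFP⁺ cells are gCap-enriched, with unmeasured purity. Test a CD157⁻ Kit-high gate in each genotype, requiring depletion of Gja5, Slc6a2 and Amigo2, and remember that damaged gCap cells may turn down Kit.

Until you have localized the leak, attribute the requirement to Aplnr-lineage endothelium.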